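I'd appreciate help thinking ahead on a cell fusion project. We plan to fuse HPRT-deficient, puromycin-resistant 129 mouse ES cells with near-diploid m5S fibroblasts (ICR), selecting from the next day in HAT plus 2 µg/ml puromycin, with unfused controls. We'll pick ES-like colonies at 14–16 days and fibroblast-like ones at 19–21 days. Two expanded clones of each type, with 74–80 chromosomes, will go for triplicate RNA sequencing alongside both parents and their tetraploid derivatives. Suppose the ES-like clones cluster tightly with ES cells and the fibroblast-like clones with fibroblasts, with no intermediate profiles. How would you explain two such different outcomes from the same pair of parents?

The first thing to consider is whether each clone simply discarded the other parent's chromosomes. A complete hybrid should have about 80, so counts of 74–80 imply a net loss of only around six at most. Losing most of one genome would require compensating duplication of the other, an implausible route for all four clones. Double selection also requires a contribution from each parent. These are essentially complete hybrids, and the tetraploid controls account for ploidy itself.

Both genomes therefore share one nucleus and one pool of regulators. The Oct4–Sox2–Nanog network and the fibroblast programme each reinforce themselves and oppose the other, making mixed states unstable. Early differences in regulator dosage, cell-cycle stage or chance could tip the balance, after which feedback and chromatin changes fix it. Your endpoint profiles would not identify which trigger mattered.

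The best explanation is all-or-none reprogramming in either direction: in some hybrids the ES programme resets the fibroblast genome, while in others the fibroblast programme silences pluripotency and takes over the ES genome.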